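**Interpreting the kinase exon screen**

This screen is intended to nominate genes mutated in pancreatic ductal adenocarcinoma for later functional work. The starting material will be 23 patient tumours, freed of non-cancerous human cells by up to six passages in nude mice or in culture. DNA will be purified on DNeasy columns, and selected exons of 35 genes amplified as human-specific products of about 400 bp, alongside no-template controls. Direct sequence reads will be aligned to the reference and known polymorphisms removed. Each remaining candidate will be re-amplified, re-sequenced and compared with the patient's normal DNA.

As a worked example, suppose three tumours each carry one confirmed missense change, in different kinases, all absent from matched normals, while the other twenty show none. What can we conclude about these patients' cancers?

My traces report the abundant alleles in the passaged cells, so I ask what could produce these changes if the patients' tumours lacked them. Mouse stroma is one candidate, but the amplification is human-specific, and mouse sequence would usually give many mismatches across 400 bp, recurring between samples. Single changes in different genes don't fit that.

A mutation acquired during passage would survive re-sequencing and be absent from normal DNA. However, it would have to arise within this small target and spread to roughly a third or more of the cells to be visible. That is possible within six passages, but much less likely than inheritance from a tumour that accumulated mutations over decades. Losing a normal allele would only make an existing mutation clearer. Original tumour tissue could confirm any individual case.

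I would conclude that three of the 23 cancers, about 13%, carry somatic kinase missense mutations that were very probably present in the patients. They are reasonable candidates for functional work, although one hit per gene cannot distinguish drivers from passengers. The other twenty have no detectable mutation in the selected exons, which leaves changes elsewhere, large deletions and minor subclones untested.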